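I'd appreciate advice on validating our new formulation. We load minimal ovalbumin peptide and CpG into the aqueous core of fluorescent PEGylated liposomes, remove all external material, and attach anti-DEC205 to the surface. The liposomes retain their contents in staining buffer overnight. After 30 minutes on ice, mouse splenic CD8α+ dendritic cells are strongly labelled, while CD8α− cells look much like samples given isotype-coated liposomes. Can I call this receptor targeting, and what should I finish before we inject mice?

The first thing most people would try is blocking with excess unlabelled antibody and comparing against the isotype-coated liposomes. That is the right experiment for your formulation.

I would ask for more if the peptide or CpG were coupled to the outside of the antibody. An exposed minimal epitope can bind dendritic cells by itself, even on ice, and exposed phosphorothioate CpG supplies another means of attachment. Each then needs its own competitor. Your cargo stays inside the liposomes for far longer than the assay lasts, so it cannot reach the cell surface to act as an anchor. You can follow the standard plan.

1. Check that targeted and isotype liposomes have similar size, antibody density, dye content and payload, so that their signals are comparable.

2. Titrate both on Fc-blocked splenocytes, gating live single cells in each dendritic cell subset. Select a particle dose below the plateau.

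3. Incubate one set of cells with 100 µg/ml unlabelled anti-DEC205 for 15 minutes, then add liposomes. Keep an untreated set, plus cells without liposomes for background.

4. Use the median fluorescence of CD8α+ cells to calculate the fraction blocked, which is (unblocked − blocked)/(unblocked − background). If blockade brings the signal down to about the isotype level, you can describe the binding as DEC205-mediated. Skip the ratio for cells already at background, where it would mostly reflect noise.

5. Repeat the comparison with an independently prepared batch to make sure the formulation is reproducible.

6. Go on to the mice, measuring uptake by each subset and T-cell priming, with equally loaded isotype liposomes as the comparator. Binding on ice cannot tell you how strong the response will be.

Your present results fit ordinary receptor targeting. You can keep the minimal peptide, and you have no need for free peptide or oligonucleotide competition, a longer peptide or an antigen fusion.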